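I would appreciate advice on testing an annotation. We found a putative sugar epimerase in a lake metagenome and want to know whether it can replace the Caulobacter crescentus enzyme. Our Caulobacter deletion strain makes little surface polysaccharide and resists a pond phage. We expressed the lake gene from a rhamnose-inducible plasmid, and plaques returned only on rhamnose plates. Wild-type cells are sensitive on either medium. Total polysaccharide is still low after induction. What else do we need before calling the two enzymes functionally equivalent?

The usual first move would be a rhamnose dose series, with more plaques taken to mean more enzyme. But each dose also supplies more sugar, which might rescue the mutant without your gene. Low total polysaccharide does not settle this, because a phage may need very little receptor. Finding no bypass on a metabolic map would not settle it either.

Instead, prepare lawns of wild type, deletion strain with empty plasmid, and deletion strain with the lake gene, each with and without rhamnose. Spot serial dilutions and express every titer as a fraction of the wild-type titer on that medium.

The deciding lawn is the empty-plasmid mutant on rhamnose. Continued resistance there lets you credit the lake gene with restoring infection, though not with full enzyme activity. Intermediate sensitivity means you can claim only the improvement beyond it. Equal sensitivity means you should retest with a non-sugar system, such as vanillate induction.

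Sugar rescue is thinly documented and may not occur in Caulobacter. Until you have checked, report that plaques returned on induction and that rhamnose itself remains a possible cause.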